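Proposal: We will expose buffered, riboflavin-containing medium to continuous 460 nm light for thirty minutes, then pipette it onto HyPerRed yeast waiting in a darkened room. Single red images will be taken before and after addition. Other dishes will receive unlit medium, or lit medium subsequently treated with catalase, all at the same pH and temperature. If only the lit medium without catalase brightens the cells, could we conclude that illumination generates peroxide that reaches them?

Review: A long light treatment paired with a fluorescent readout made me pause, because a treatment that interferes with its own reporter can distort or reverse the result. The proteasome blocker MG132, for example, can deplete a protein that it was expected to preserve, because the transcript unaccountably falls. With HyPerRed, prolonged blue light causes bleaching that can conceal rising peroxide unless traces are divided by an insensitive C199S control.

That requires the light to fall on the sensor, and here it falls only on cell-free medium. All the cells receive the same two imaging exposures. The conclusion would be sound, with catalase sensitivity identifying peroxide as the agent. Compare the ordinary fold changes across the three groups as proposed.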